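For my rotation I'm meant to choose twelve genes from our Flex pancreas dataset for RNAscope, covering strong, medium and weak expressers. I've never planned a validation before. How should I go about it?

Choose four genes per tier, judging expression within the cell type that makes each one, since whole-dataset averages hide strong markers of rare cells.

1. Calculate mean counts and percent positive per cell type and sample. As rough tiers, try over 70% of cells for strong, 30 to 70% for medium and 5 to 30% for weak.

2. Keep genes that are consistent across samples and have a predictable location, such as islets or ducts. Include a few known markers alongside the findings your lab cares about.

3. Watch for ambient RNA. Insulin and acinar enzyme transcripts turn up in every cluster, and their RNAscope signal is usually too dense to count.

4. Check your shortlist's per-probe means across real cells in raw_probe_bc_matrix.h5. Flex sums about three probes per gene, and a gene carried by just one can land a tier too low. Prefer genes with at least two probes reaching roughly a fifth of the best one's mean, counting the best itself. These ratios are unreliable for barely detected genes, and some genes will still change rank.

5. Check ACD's catalog for your species, avoid close paralogs, and keep a spare per tier.

6. Plan panels of three or four with a cell type marker in each, giving weak genes the brightest dye away from green autofluorescence. HiPlex suits you better if all twelve must share a section.

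7. Pilot with PPIB and POLR2A positive controls and the dapB negative control, because pancreatic RNA degrades quickly.

Then stain at least three specimens, ideally including those used for Flex, count dots per cell in QuPath, and compare rankings rather than absolute numbers.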